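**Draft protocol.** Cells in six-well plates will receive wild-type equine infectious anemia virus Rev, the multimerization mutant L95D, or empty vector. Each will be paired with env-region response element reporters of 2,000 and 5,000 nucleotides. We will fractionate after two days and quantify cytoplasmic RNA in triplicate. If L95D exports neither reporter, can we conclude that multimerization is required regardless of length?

**Comments.** The inference rests on a single alteration, with no test of what it should leave working. Collateral damage would therefore be scored as evidence for the intended mechanism. Bacterial geneticists can mistake a dispensable gene for an essential one in this way, possibly because deleting it also lowers expression of vital genes downstream.

Here the collateral damage is established: L95D disrupts nuclear localization. It will fail on both reporters whatever their need for multimerization, hiding any difference between them. The conclusion would not follow, so please revise as follows.

1. Replace L95D with a version carrying a C-terminal SV40 nuclear localization signal, and add the milder, normally localized E109K.
2. Check localization by immunofluorescence, and self-association by co-immunoprecipitating differently tagged copies.
3. Measure cytoplasmic, nuclear and total RNA across Rev doses. Treat small deficits with the fusion as ambiguous, since its localization recovers incompletely.
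4. Conclude separately for each transcript. E109K should be near wild type at 2,000 nucleotides and clearly defective at 5,000.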